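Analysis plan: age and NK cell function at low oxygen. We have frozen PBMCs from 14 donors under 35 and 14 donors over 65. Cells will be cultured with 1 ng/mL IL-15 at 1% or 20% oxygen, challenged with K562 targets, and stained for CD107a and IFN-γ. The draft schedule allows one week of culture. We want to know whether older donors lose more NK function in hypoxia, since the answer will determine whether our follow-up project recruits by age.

The primary flow endpoint will move to day 3, using whole PBMCs. Over a week, NK cells at 20% oxygen divide and appear to lose cytokine output as they do, while hypoxic cells barely divide. By day 7, the IFN-γ difference can reverse and degranulation tends to equalize. An age group that proliferates more could therefore look more tolerant of hypoxia simply because its controls have declined further.

1. We will label cells with a division-tracking dye before seeding. We will not enrich NK cells, because enriched cultures show little K562 response difference by flow on either day.

2. We will first pilot days 3 and 7 in a few donors from each group. The evidence for this timing is limited, day 3 is not a proven optimum, and chamber pressure can affect degranulation.

3. On day 3, we will run the five-hour challenge at each culture's assigned oxygen level, alongside wells without targets.

4. For each donor and marker, we will use percentages of positive NK cells to calculate ratio = (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%). Values below 1 indicate suppression.

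5. We will compare log ratios between age groups and report both oxygen arms separately. Donors with no response above background in an arm will be listed with their raw values.

6. We will compare division profiles between groups. Wherever IFN-γ is higher in hypoxia, we will repeat the comparison among cells with equal division counts. A shrinking gap will point to proliferation.

7. We will reserve day 7 cells for proliferation and direct measurement of target death, because killing stays impaired even when CD107a looks normal. Granzyme B staining will provide supporting evidence if cells are scarce.

We will recruit by age only if the day 3 ratios differ between groups and division history does not account for the difference.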